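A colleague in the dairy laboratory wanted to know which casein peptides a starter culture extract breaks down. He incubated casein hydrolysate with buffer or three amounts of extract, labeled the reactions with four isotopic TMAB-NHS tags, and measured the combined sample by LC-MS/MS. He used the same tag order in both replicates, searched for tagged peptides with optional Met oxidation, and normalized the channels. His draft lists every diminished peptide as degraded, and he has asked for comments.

The main revision is to take all Cys-, Tyr- and His-containing peptides out of the quantification. The draft assumes that only the extract can lower a signal, yet TMAB-NHS impurities can convert Tyr and His to iodinated forms and Cys to a cyanylated form. The four tags were made separately and may do this unequally. His normalization cannot remove a loss confined to particular residues, and his fixed tag order would reproduce it in both replicates.

He should first rerun the search, keeping TMAB on N-termini and Lys and optional Met oxidation, with nontryptic ends permitted. He needs to add one or two iodines on Tyr and His (+125.897 and +251.793 Da) and cyanylation on Cys (+24.995 Da). He should then check tag numbers against free amines, charges against sequences, and the main fragments against predicted b and y ions.

Next comes the exclusion, which covers falling, rising and steady peptides, whether or not a side product turns up. His current table already omits the iodinated and cyanylated forms, and that offers no protection because side reactions deplete the very forms he measured.

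For what is left, breakdown equals 1 − extract intensity / buffer intensity. With the most extract, 60% or more is a workable threshold for strong breakdown and 20–60% for weak breakdown, as long as the smaller amounts fit the trend. Accumulating fragments belong in their own table.

Lastly, he should run a replicate in a new tag order to see whether losses follow the extract or the label. His particular reagents may be clean, which he can test by tagging four identical portions of untreated hydrolysate and comparing ratio variability in the removed and remaining sets. Unless that gives even channels with negligible side products, the report should describe the removed peptides as untested. Any that matter for flavor can be measured without labels.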